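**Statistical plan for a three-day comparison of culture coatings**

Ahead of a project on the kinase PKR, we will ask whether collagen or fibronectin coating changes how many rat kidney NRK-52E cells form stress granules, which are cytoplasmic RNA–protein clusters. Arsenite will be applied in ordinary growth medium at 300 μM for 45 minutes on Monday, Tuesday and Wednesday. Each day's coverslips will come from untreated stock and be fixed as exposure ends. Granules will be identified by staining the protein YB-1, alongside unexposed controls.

Every coverslip meets arsenite just once, with no inhibitor present. In NRK-52E cells, granules are suppressed and the nuclear proteins HuR and TIA-1 enter the cytoplasm after recent recovery from arsenite. The PKR inhibitor C16 does the same at 5 μM, without lowering phosphorylation of the translation factor eIF2α, so granule loss under that drug cannot identify a kinase. Neither circumstance occurs in this schedule. We will score coded images, calculate the granule-positive fraction per coverslip, and compare coatings with day as a blocking factor.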